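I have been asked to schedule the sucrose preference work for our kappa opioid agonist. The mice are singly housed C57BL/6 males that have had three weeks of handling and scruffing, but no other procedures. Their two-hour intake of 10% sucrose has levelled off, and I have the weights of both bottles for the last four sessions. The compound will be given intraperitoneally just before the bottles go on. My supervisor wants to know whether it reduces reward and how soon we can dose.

My first thought was tomorrow, but these mice have never felt a needle. An unfamiliar injection, even of saline, can send them to the water bottle without changing how much sucrose they take. If a mouse drinks 2 mL of sucrose, an extra half millilitre of water costs about twenty points of preference. That looks just like the effect we are hoping to find.

I will ask for two weeks. The four existing sessions, corrected for empty-cage drip, give me uninjected ranges. Then I will inject vehicle immediately before each session. Monday, Wednesday and Friday would be convenient, but the response can survive such gaps, so I need weekend cover and daily injections until dosing.

What tells me they are ready? Sucrose cannot, since it may look fine throughout. I want water and preference back in range on three injected days running. That rule is unvalidated, so I will plot water daily and continue if it stays high.

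Those last sessions will be my baseline. I will also keep a vehicle group and read both volumes before claiming reduced reward.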